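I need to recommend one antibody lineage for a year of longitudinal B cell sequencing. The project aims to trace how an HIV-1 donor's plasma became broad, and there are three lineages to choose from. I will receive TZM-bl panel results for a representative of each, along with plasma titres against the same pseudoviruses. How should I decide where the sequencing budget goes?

The budget should follow the lineage that best tracks the plasma, and the longest list of IC50s may point elsewhere. CAP248-2B shows why: it acts on largely the same viruses as its donor's plasma, but mostly levels off short of 50%. I'll have to find out whether any of ours does likewise.

So I'll request replicate curves, especially where plasma ID50 is beyond 1:100 and the IC50 is blank. If they rise and then flatten between 20% and 50%, clearly above an irrelevant antibody, I'll rescore all viruses at the concentration giving an absolute 20% inhibition. I'll keep maximum inhibition, IC50 and IC80 beside that IC20. I'll disregard calls where the irrelevant antibody also hits 20%, and confirm that weak neutralizers don't turn broad.

For each lineage I'll then examine overlap with plasma and Spearman's correlation of IC20 with reciprocal ID50. Close overlap and a strong negative correlation make a shared specificity likely, although other antibodies could supply much of the plasma's activity. I'll fund the lineage that tracks best and keep the plasma mapping going.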